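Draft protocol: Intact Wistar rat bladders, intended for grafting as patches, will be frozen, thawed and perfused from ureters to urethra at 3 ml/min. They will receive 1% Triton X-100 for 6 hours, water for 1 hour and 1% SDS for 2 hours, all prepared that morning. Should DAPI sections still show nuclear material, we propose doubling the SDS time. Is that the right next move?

Comments: Stale detergent is the usual suspect, but yours will be fresh. More relevant is that a steady feed meets a small exit in an elastic container. Liquid backs up in such systems, loading the wall and slowing the removal of debris.

Here the bladder will fill behind the urethra, which leaves more DNA and a thinner wall, probably because DNA resettles on overstretched matrix. In a filled bladder, a second hour of SDS removes little more DNA and can halve the remaining glycosaminoglycans, so four hours, though untested, may well be a poor trade. Correct the drainage first, preferably from the outset.

1. Remove the apex so that detergent from the ureters runs straight out.
2. Keep your flow and times, and enlarge the hole if fluid gathers.
3. Rinse in deionized water for 24 hours, then compare DAPI staining, DNA, matrix content and thickness with native bladder.
4. Only then adjust SDS, choosing the shortest exposure that clears nuclei.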